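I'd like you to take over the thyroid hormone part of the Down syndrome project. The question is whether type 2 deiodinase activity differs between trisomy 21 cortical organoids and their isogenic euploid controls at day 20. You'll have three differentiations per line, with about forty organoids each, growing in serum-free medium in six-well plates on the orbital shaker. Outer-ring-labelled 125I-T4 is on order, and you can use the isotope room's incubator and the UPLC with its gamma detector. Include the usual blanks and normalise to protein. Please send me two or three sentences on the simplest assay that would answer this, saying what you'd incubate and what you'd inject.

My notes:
The least work would be to add tracer to living organoids and inject their medium. But product appearing there depends on uptake, efflux and organoid size, any of which trisomy could alter without touching D2. Serum-free supplements also often contain albumin, which binds T4. A sonicate of washed organoids with DTT avoids all that and measures the enzyme itself.

Would I have enough tissue? Day 20 organoids are small, but forty pooled should give at least several hundred micrograms of protein, enough for duplicates and blanks. That leaves three replicates per line, so only a substantial difference will be convincing. Type 1 deiodinase could also release iodide, but it is scarce in neural tissue and inefficient at nanomolar T4, and a blank with enough cold T4 to saturate D2 accounts for it.

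Type 3 worries me more. This tissue resembles early fetal cortex, where D3 can far exceed D2, and it will remain active in the sonicate. It turns T4 into reverse T3 and T3 into T2, consuming both my substrate and my product. A line with more D3 could therefore look like a line with less D2. Counting iodide alone wouldn't fully rescue that, because D2 also deiodinates reverse T3. Excess cold T3 should occupy D3 while largely sparing D2, and since reverse T3 keeps the outer-ring label, each chromatogram will show whether the block held. I'm fairly confident this will give a fair comparison, though activity could be low this early.

I'll send this: "I'd incubate sonicates of washed day 20 organoids, one pool per differentiation, for two hours at 37°C with 1 nM 125I-T4, 20 mM DTT and 1 µM unlabelled T3 to suppress D3, alongside tissue-free and excess-T4 blanks. I'd stop with cold acetonitrile, spin and inject the diluted supernatant. D2 activity would be blank-corrected T3 formation per milligram of protein per hour, supported by matching release of labelled iodide."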